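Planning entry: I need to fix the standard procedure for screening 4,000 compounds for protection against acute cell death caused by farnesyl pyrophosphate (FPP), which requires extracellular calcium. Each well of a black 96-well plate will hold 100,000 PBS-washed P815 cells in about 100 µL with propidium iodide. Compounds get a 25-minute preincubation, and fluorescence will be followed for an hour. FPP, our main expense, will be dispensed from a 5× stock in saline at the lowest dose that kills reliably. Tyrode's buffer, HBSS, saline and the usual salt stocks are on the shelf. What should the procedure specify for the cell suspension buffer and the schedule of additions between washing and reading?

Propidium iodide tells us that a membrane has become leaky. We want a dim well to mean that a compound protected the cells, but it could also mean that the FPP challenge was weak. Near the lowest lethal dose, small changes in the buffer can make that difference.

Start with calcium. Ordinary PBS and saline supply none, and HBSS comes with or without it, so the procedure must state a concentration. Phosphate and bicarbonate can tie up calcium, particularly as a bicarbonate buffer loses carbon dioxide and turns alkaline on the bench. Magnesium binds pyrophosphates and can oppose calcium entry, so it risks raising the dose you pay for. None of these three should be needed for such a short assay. If magnesium can tie up a pyrophosphate, why wouldn't calcium do the same? It could bind or precipitate FPP as the stock enters the well, weakening the challenge. A saline stock protects FPP only until that moment. Yet needing calcium for death does not mean needing it while FPP reaches the cells, so the two additions can be separated.

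You could not predict from this how much is gained, or how long to wait. Those had to be measured, and the measurements are still few: cells tolerate saline for this short assay, and giving FPP about ten minutes' head start there tends to kill at a third or less of the dose needed in Tyrode's. How much of that comes from order, and how much from other buffer differences, is unsettled. A small titration of both orders in saline would tell you.

Specify calcium-free saline with propidium iodide, since early calcium risks wasting FPP. Preincubate cells with compounds in 80 µL for 25 minutes, add 20 µL of 5× FPP and wait 10 minutes. Add CaCl₂ last, to 2 mM, and read for an hour, keeping the delay equal across wells.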